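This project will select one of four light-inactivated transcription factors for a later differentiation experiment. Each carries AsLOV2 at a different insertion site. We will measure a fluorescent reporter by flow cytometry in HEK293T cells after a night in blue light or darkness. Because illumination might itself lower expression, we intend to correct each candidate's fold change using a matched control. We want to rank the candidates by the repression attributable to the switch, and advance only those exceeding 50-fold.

**Choice of control.** Each candidate will be paired with its Q513L derivative, in full-length phototropin numbering. This decision dominates the ranking, because any switching left in a control gets divided out of the candidate's result. With overnight light, C450V can retain roughly a 20-fold response. Dividing a true 150-fold response by that would leave less than tenfold and reject an excellent switch. I532E/A536E can respond similarly, so it will not define the fully lit baseline. C450A blocks the same step as C450V and will not be treated as safer.

**Procedure.**

1. We will measure each parent, its Q513L derivative, the factor lacking AsLOV2 and plain cells in light and darkness. Independent replicates will use the intensity and duration planned for the differentiation experiment.
2. Detector settings will cover the parents' full range for every sample.
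3. Within each replicate, we will calculate R = (dark − background)/(light − background), taking background from plain cells. When the light signal is indistinguishable from background, we will report a lower bound.
4. A control will qualify only if R is near one and its dark output resembles its parent's. The second condition excludes dead proteins.
5. The insert-free factor will estimate general light effects. If it stays steady while a mutant responds, we will suspect residual switching and will not use that mutant for correction.
6. We will calculate corrected repression as R(parent)/R(qualified control). Where Q513L fails, we will use the insert-free ratio and flag the substitution.
7. We will rank the corrected values, report their spread across replicates, and apply the 50-fold threshold. In vitro affinity will not substitute for these cellular measurements.

**Limits.** Support for Q513L is limited, other laboratories report mixed outcomes, and the cause of residual switching is unsettled. Step 4 must therefore be passed separately at every insertion site, and repeated in the cells used for differentiation.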